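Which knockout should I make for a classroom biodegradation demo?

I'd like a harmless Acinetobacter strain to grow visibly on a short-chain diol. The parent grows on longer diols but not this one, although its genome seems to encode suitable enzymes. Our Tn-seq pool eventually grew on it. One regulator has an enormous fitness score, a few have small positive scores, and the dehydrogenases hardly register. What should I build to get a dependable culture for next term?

Plan on three strains: the top regulator deleted, a well-chosen second repressor deleted, and the double. Start them together.

Your scores approximate log2(final abundance/initial abundance), relative to a typical gene. Since the typical mutant went nowhere, the winner might still be too slow for a class to see growth. If separate repressors control early and late reactions, removing one leaves the other bottleneck in place. The second knockout can thus be useless alone and valuable in combination, which a library of single insertions cannot reveal.

To find that partner, rerun the pool on your diol, a standard control such as succinate, and diols of neighboring lengths. Include both good and poor substrates for the parent. Write down every regulator exceeding fitness 1 and t-score 4 on your target, however unimpressive it looks beside the winner. Favor those that rise sharply on another diol while staying flat on the control.

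Next, look at the surrounding genes and at what homologous regulators control. A regulator with a positive score next to catabolic genes with negative scores in the same condition is probably their repressor. Seek targets that complement those of your top hit. Use the longer diols to work out the pathway, because one mutant swamping the pool could explain your quiet dehydrogenases.

Now make the three in-frame deletion strains, setting aside candidates without support. Don't wait for a single to work before making the double.

Run all three and the parent in replicate on every diol, judging lag, rate, and final density. Watch for losses on the longer ones. If the demo uses a blend, measure each component's disappearance, but also test each separately, since one may induce the enzymes for another.

This advice rests on a single repressor pair in one bacterium, with the mechanism unconfirmed, and no knockout supplies a missing enzyme. Let your curves decide, and use a single mutant if it does equally well.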